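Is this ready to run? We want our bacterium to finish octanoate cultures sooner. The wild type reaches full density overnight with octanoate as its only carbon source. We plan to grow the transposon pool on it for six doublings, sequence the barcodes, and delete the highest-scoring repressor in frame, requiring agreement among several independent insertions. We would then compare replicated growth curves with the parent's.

A stray mutation elsewhere could make one insertion look good, but requiring several to agree covers that.

Picking a winner by relative enrichment does call for a look at the baseline. When the typical competitor cannot grow, even feeble growth earns an enormous score. On a substrate the parent can't use, the top deletion may therefore barely grow, and may need a second, weakly scoring repressor removed as well.

Your parent, however, grows to full density on octanoate. The typical mutant, which defines zero, will be doubling throughout the experiment, so a clearly positive score means outdoing cells that already grow well. That is the improvement you want, and you have no reason to build extra strains in advance.

Go ahead as planned. Make the one in-frame deletion, and compare its lag, rate and final density with the wild type's.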